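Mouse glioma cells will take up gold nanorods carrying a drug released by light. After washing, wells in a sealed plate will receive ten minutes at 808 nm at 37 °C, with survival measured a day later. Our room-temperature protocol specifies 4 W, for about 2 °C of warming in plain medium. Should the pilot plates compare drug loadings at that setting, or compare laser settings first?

Evaporation is the obvious concern with warm wells, but the seal takes care of it. More consequential is that the first option treats a tolerated exposure as a property of the laser, portable between temperatures. Heat injury depends on the temperature reached, so a warmer baseline leaves less to spare, and an illuminated surface can be hotter than the liquid around it.

Your cells will start only 4 °C short of the range where damage begins, and probably warm more than the medium suggests. If the beam kills them directly, you will credit drug release with deaths that needed no drug.

Compare laser settings first. The power tolerated without particles can be three to five times lower at 37 °C than on the bench. The explanation is unconfirmed and the factor will depend on your rig, but calculating a thermal dose for 39 °C can falsely clear a damaging exposure. Expect 4 W to do harm, and amend the draft as follows.

1. Irradiate particle-free cells at 0, 0.4, 0.8, 1.2, 1.6 and 2 W, using the final plate, seal, volume, heater and duration.
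2. At 24 hours, divide blank-corrected metabolic signal by that of unirradiated wells warmed equally long. Count cells and stain for death too.
3. Select a power below the first decline, requiring 90% viability across three experiments.
4. Compare drug loadings at that power, including laser-only wells, unirradiated loaded wells and irradiated drug-free nanorods.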